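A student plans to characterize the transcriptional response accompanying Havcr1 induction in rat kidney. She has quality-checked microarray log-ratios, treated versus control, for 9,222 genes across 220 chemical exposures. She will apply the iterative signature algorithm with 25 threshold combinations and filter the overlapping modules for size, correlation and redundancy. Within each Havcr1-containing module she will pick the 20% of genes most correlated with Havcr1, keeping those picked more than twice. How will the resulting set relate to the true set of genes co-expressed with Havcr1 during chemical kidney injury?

The set should approximate the core of the genes co-expressed with Havcr1, enriched for tubular injury, inflammation and repair responses. Could it instead reflect the particular exposures included? That would require a few treatments to drive the correlations. However, Havcr1 induction is part of a strong, stereotyped response to many kinds of proximal tubule damage, so among 220 exposures, many should carry the same signal. Removing a few would mainly swap genes near the cutoff. Requiring repeated selection also reduces dependence on any single threshold setting. She should therefore obtain a largely stable, representative subset of the true set, omitting weaker partners and genes absent from her 9,222.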